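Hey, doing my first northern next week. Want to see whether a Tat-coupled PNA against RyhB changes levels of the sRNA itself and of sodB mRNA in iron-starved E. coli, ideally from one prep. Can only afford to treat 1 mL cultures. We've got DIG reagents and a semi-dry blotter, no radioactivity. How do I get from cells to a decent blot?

Use hot phenol or TRIzol to retain RyhB (hot phenol recovers long RNAs better), then split each prep between two gels. At an OD600 around 0.5, pretreat with PNA, then induce with 250 µM dipyridyl for 15 minutes. Include untreated, scrambled and iron-replete controls. Stop with 0.2 volumes of cold 5% phenol in ethanol, pellet, extract and precipitate with glycogen. Expect roughly 10 µg.

Run 2 µg on 8% polyacrylamide-urea for RyhB (90 nucleotides) and transfer semi-dry. Run 5 µg on 1.2% formaldehyde agarose for sodB and transfer by capillary. Use positively charged nylon, UV crosslink, and hybridise DIG riboprobes overnight at 68 °C, dropping towards 60 °C if RyhB is faint. Detect with CDP-Star and probe 5S for loading.

Bound PNA can mask or shift RyhB, so spike some into a control lysate before trusting an apparent decrease. Before blotting, check that treated and untreated rRNA bands align. Hot formamide extraction can shift them after Tat-PNA treatment, at least in Salmonella. If yours shift, try lysozyme lysis and miRNeasy columns with 60% ethanol.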